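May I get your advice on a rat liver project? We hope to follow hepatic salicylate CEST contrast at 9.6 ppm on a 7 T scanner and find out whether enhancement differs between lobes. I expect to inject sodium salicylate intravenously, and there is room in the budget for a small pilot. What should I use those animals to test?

Test the formulation, because salicylate itself isn't always strongest. Aspirin DL-lysine, though silent until converted, roughly triples kidney contrast in healthy male mice at 11.7 T (100 µL, 300 mM). Rat liver at 7 T may behave differently.

At your intended dose, compare equimolar aspirin DL-lysine, sodium salicylate, and salicylate plus DL-lysine in a few rats each. Follow baseline-subtracted liver contrast for at least 60 minutes, watching for toxicity. Choose aspirin if it beats both, either lysine preparation if lysine closes the gap, and sodium salicylate if it matches or exceeds the others.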